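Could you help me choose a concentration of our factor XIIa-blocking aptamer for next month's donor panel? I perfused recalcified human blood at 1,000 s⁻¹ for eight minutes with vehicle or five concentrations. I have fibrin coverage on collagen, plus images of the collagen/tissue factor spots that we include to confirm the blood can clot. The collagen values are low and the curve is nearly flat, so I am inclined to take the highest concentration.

Choose it from the tissue factor spots. Collagen alone leaves little fibrin to inhibit, while fibrin on immobilised tissue factor can remain partly factor XIIa-dependent and show a larger absolute drop. For each donor, plot vehicle minus treated coverage on those spots against concentration, and take the lowest concentration on the plateau, if one appears.

Labs disagree about this dependence, so first check that corn trypsin inhibitor (40 µg/mL at collection) reduces fibrin there. If it does not, retitrate tissue factor, aiming for vehicle fibrin mainly during minutes four to eight, and repeat the series.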